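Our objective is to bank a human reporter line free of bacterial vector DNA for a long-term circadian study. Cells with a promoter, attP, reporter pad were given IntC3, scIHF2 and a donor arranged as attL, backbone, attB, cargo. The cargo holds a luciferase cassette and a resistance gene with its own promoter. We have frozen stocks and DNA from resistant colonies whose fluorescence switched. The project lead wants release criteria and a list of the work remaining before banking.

A schedule that moved straight to banking would probably release cells that still contain the backbone. It would assume that the donor's two sites recombine and shed the vector before insertion, whereas IntC3 tends to insert the intact plasmid through attP × attL.

We will first genotype against the order promoter, attP, backbone, unused attB, cargo, attL, reporter, while testing each colony for all three routes:

- Whole-plasmid entry at attL gives promoter–backbone and cargo–reporter junctions.
- Whole-plasmid entry at attB gives promoter–cargo and backbone–reporter junctions.
- Entry of a backbone-free circle gives promoter–cargo and cargo–reporter junctions.

A cargo–reporter band alone therefore cannot qualify a clone. The attL preference has been examined only under narrow conditions, so these assays will decide each case.

We will also budget for a separate removal step. Cre or Flp can excise the backbone if suitable sites flank it. Otherwise, we will need to rebuild the donor with those sites and retarget. Release will require a subclone with sequenced junctions, confirmed internal order, no backbone detectable by PCR, and a single copy on a Southern blot that spans into the flank.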